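When cells swivel around a graft in a jellyfish embryo, it seems natural to blame the gene suppressed in that graft. But poorly incorporated tissue can cause swivelling regardless, probably by pulling on its neighbours or sticking differently.

A biochemist may similarly assign all the light in an assay to a tagged protein inside delivery particles. Untagged particles also give some, possibly by weakly activating the detection enzyme. Controls without any graft or particle miss these incidental effects.

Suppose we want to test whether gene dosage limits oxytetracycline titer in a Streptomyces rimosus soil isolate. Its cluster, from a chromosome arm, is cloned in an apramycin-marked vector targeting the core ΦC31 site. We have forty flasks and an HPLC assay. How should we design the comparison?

Integration changes more than the feature of interest, so simply omitting the cluster could exaggerate that feature's effect.

| Case | Feature tested | What accompanies it |
|---|---|---|
| Embryo | Suppressed gene | Graft's fit |
| Assay | Tag | Particle |
| Streptomyces | Copy number | New location |

We could thus mistake a favourable location for a shortage of copies. One relocated cluster can equal two copies, or add nothing. Results vary across labs, so check this isolate.

Delete the native cluster and confirm that production ends. Integrate the construct into both deletion strain and parent, verifying site and copy number. Ferment several clones of each beside the parent and empty-vector control. Credit the whole gain to dosage only if the relocated copy matches the empty vector and two copies surpass both.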